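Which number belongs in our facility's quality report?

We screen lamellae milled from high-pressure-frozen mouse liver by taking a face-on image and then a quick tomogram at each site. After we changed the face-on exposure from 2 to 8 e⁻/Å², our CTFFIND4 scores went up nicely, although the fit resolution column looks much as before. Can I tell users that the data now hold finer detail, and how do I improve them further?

Report both numbers, but do not claim finer detail from the score. It describes how well the model matches the rings, whereas fit resolution describes how far out they can be followed. On untilted lamellae, exposures of about 1–9 e⁻/Å² mainly change the former. The latter tends to improve as the specimen gets thinner, probably because a deep specimen mixes many defocus values and loses its outer rings.

Your next adjustment therefore belongs at the milling stage. Measure the distance between the lamella surfaces in each quick tomogram, and graph the corresponding face-on fit resolution against it. Find the thickness that delivers what your users need and give that figure to whoever does the polishing. On existing grids, steer users toward the thinnest regions. For averaging projects, 180 nm is a sensible initial maximum, though it is no proven cutoff.

The evidence behind this advice is correlational and comes from a narrow range of material, so let your liver graph set expectations. Remeasure the next batch to see whether thickness fell and fits lengthened, and judge exposure settings only between sites of similar thickness.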